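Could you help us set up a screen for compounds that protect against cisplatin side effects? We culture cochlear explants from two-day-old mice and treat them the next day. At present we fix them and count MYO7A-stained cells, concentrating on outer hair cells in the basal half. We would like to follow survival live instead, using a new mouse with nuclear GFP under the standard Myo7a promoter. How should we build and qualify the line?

The most important change is to drop that promoter, because it would leave many of the cells you count dark before treatment. Your antibody detects multiple isoforms, whereas the promoter reports only the canonical one. Inner hair cells would be bright, apical outer hair cells dim and basal outer hair cells essentially invisible. Healthy cells could be scored as dead.

1. Write down the target precisely. Yours is basal and middle outer hair cells, from postnatal day 2 through the end of culture.

2. For each candidate promoter, look up the gene's alternative transcription starts and establish which transcript the fragment belongs to. Rely on reporter data for that fragment. Basal MYO7A probably comes from a start about 10 kb downstream, but that region is not a validated promoter for these cells.

3. Assemble CAG, a loxP-flanked stop cassette, nuclear GFP and polyA, in that order, or obtain an equivalent reporter line. Cross it to Atoh1-Cre or Gfi1-Cre. Once the stop is removed, CAG sustains expression independently of Myo7a. Pou4f3 regulatory elements are a candidate if you need direct expression.

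4. Match the onset to your dissection. Myo15-Cre begins around day 4, after your treatment starts, and prestin drivers also switch on postnatally, so neither is a safe choice.

5. Validate untreated explants at the beginning and end of the assay window. Stain for MYO6 and image the apex, middle and base with identical settings. For inner and outer hair cells separately, record the fraction that are GFP positive and calculate GFP intensity divided by MYO6 intensity. MYO6 serves as the reference because it is stable along the cochlea.

These replacement drivers reflect general practice rather than a direct comparison, so let your validation decide. Start screening only when nearly all basal and middle outer hair cells are countable, however bright the inner row looks.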